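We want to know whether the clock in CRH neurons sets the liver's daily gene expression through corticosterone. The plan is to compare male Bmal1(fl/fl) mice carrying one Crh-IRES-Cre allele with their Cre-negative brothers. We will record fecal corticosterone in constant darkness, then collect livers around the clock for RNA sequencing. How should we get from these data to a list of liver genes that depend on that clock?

The usual approach labels every Cre-positive floxed mouse a knockout and compares transcripts by genotype. Its flaw is that a genotype doesn't establish loss of protein.

Consider how a liver difference would arise. Cre must disable both Bmal1 alleles, BMAL1 must disappear, and the hormone must change. In C57BL/6JN males, one Cre copy leaves BMAL1 in paraventricular CRH neurons, although it activates viral reporters. Two copies remove it, roughly halve the corticosterone amplitude in darkness, and scatter the peaks. An empty gene list could therefore mean that deletion failed. Results differ between labs, so test the first link yourself.

1. Genotype both the wild-type and knock-in Crh alleles to identify floxed males with zero, one and two copies.
2. Reveal CRH cell bodies with colchicine in the lateral ventricles, 1 µl per side at 1 µg/µl. Perfuse 24 hours later, all at CT 6, because BMAL1 cycles.
3. Co-stain CRH and BMAL1. For each mouse, divide double-positive neurons by all CRH neurons. Confirm that neighboring cells and the suprachiasmatic nucleus retain BMAL1.
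4. If only two copies delete, add Crh(Cre/Cre) controls without floxed Bmal1, since the knock-in could have its own effects. Their rhythms and locomotion appear normal on very little evidence, so raise enough to judge. Pool controls only if all retain BMAL1 and have similar rhythms.
5. Habituate a separate cohort for at least a week in a light cycle. After 24 hours of darkness, collect feces every four hours for three days. Find each mouse's daily amplitude and peak time, since averaging makes scattered peaks look flat.
6. Compare liver rhythms between verified knockouts and Cre-matched controls. CRH cells elsewhere also lose BMAL1, so a paraventricular origin remains only a possibility, and mediation by corticosterone needs its own test.

Sequence one-copy mice if they delete well, and two-copy mice if only they do. If neither deletes, or the homozygous controls are abnormal, change the deletion strategy before collecting livers.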